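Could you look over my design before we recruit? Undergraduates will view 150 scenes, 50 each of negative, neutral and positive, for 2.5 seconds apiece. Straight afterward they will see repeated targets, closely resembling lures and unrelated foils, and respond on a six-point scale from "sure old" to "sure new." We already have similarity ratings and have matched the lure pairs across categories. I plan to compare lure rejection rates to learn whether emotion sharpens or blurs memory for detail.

A person can reject a lure either by recalling the original and seeing what changed or by never recalling it at all. Both can produce "sure new," however well your pairs are matched. Neutral scenes could therefore come out ahead simply because their lures less often remind people of anything. Here is what I would do.

1. Replace the scale with "old" (identical), "similar" (resembles a studied scene) and "new" (completely new). This change matters most, because scoring "similar" can reverse the ranking you get from scoring "new." Read the definitions from a fixed script.
2. Make sure each valence has its own foils.
3. Preregister the lure discrimination index, P(similar | lure) − P(similar | foil), as primary. Compute it for every student at each valence, and treat valence as a repeated measure.
4. Analyze recognition, P(old | target) − P(old | foil), separately. It may be nearly flat even when discrimination differs.
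5. Supply P(new | lure) − P(new | target) as a link to the older literature, without interpreting it as success. Expect roughly 10–20%, against the 40–70% usual with two choices.
6. Inspect the complete response table. Wherever lures lose "similar" answers, a gain in "old" suggests they were mistaken for the original, and a gain in "new" suggests it was not retrieved. If targets attract many "similar" answers, students may be expressing doubt.
7. Have an independent group rate valence and arousal for all scenes, including foils so that you can still correct for bias. Split each valence into high- and low-arousal halves with matched valence ratings and compare the index. Negative scenes tend to be more arousing, which may itself increase "similar" answers.

Keep your exposure time, since an emotional advantage may not appear at a second or less. Direct evidence comparing the response formats is lacking, so add a randomized old/new group if that comparison matters to you. Finally, present the results as behavior, because neither index directly measures neural pattern separation.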